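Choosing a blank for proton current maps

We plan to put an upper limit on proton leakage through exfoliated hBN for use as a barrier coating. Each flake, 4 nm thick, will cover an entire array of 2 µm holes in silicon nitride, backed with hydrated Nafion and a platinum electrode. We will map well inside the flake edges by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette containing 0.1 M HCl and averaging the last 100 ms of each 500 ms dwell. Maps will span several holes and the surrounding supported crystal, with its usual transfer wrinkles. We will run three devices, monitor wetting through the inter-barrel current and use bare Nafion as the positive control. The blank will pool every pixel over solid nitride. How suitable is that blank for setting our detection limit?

Over solid nitride, your pipette touches the same hBN surface with the same acid, meniscus and electronics as it does over a hole, but there is no Nafion underneath to receive protons. That is very close to the ideal blank, provided current cannot reach those pixels sideways.

With graphene, that would be a concern, because a conducting sheet connects supported regions electrically to the rest of the flake. hBN is an insulator, so that route is absent. Leakage around the crystal is also unlikely, since each flake covers the whole array and you are landing well inside its edges.

Wrinkles are the more tempting reason to distrust pooling. In a monolayer, strain and curvature can lower the barrier to proton passage, and a wrinkle might also shelter a water path leading to a hole. Supported pixels could then carry real current and inflate the blank. At 4 nm, however, a proton would have to cross about twelve layers to reach any such path. I would not expect ordinary wrinkling to make that possible, so there is little reason to exclude those pixels. Any extra scatter they cause through meniscus shape is a fair part of the measurement background.

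The two regions do differ in capacitance, but charging of such a small contact should be over long before your averaging window opens at 400 ms. A falsely quiet blank from failed landings is covered by the inter-barrel current, and bare Nafion shows that the circuit can register proton flow when a path exists. Because supported and suspended pixels are interspersed in each map, they should also share any amplifier drift.

I am confident the blank is suitable, and I would go ahead with pooling all the solid-nitride pixels for each device. Their mean gives you the offset and their spread sets the single-pixel detection limit. For intact hBN this thick, I expect the holes to be indistinguishable from the blank, which would give you the upper limit you want at your applied bias.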